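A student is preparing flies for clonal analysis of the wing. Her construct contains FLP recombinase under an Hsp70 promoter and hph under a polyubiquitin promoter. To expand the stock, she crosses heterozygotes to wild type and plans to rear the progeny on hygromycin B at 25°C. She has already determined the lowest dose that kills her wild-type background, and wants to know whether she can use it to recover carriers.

**1. When can drug selection of flies require heat shock?**

It can when Hsp70 drives the resistance gene and uninduced expression is too weak for that marker or insertion site. Carriers then die alongside non-carriers.

**2. Does that apply to her construct?**

No. Her hph gene has a constitutive polyubiquitin promoter. Hsp70 controls only FLP, so heating would induce the recombinase with no expected gain in resistance.

**3. How should she proceed?**

She should select at 25°C as planned, checking that drug vials give roughly half the vehicle yield and that survivors carry the construct.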